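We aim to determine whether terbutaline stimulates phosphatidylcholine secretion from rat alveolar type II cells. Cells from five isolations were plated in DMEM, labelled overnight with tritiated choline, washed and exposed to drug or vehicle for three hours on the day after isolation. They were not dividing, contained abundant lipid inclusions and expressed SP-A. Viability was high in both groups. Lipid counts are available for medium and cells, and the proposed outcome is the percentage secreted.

Use the percentage secreted as proposed. Divide medium lipid counts by the sum of medium and cellular lipid counts, multiply by 100, and compare terbutaline with vehicle, paired by isolation.

Halted division, lipid stores and SP-A can mislead in A549 monolayers left unsplit for weeks, where they accompany waning secretion and cell death. These primary cells were assayed one day after leaving the lung, so they have undergone no prolonged crowding, and those features are their normal phenotype. The collection time stands, and all five isolations enter the analysis.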